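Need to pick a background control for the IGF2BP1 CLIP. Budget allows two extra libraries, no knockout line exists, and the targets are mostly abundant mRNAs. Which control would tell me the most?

Use both libraries for size-matched inputs, one for each of two IP replicates. With abundant mRNA targets, your main problem is separating binding from expression, and the input measures the RNA that comes through the same gel and membrane region without enrichment.

1. Set aside about 2% of each crosslinked, RNase-treated lysate before adding the beads.
2. Run it alongside the IP and cut the same region, from IGF2BP1 at about 65 to 70 kDa to roughly 75 kDa above it.
3. Sequence the inputs at least as deeply as the IPs, since sparse input coverage makes enrichment estimates noisy.
4. Keep sites enriched in both replicates. Eightfold enrichment and p below 0.001 are the usual stringent eCLIP cutoffs, but IGF2BP1 binds broadly, so also examine enrichment across whole 3′ UTRs.

IgG and non-crosslinked controls usually give sparse, heavily duplicated libraries that normalise poorly. Run them on the blot, where they check specificity cheaply. RNA-seq is a reasonable fallback for abundance if the inputs fail, though it misses crosslinking and size-selection biases.

Input won't reveal antibody cross-reactivity, and IGF2BP2 and IGF2BP3 are similar enough in size to land in your slice. Before making libraries, check that siRNA against IGF2BP1 reduces the RNA signal, and probe the IP for both paralogues, bearing in mind that they can also co-purify.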